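A day after a mouse's spinal cord is bruised, large grey matter neurons can stain with CC1, an antibody trusted to identify the cells that insulate nerve fibres. Counts of those cells become inflated, and neuronal proteins may be credited to them.

Similarly, a surface-marker rule that purifies glial progenitors from spinal cord collects mostly neurons from embryonic rat dorsal forebrain. Stricter sorting cannot help, since both types satisfy it. In each case, an identifier has been carried among cells it was never shown to exclude.

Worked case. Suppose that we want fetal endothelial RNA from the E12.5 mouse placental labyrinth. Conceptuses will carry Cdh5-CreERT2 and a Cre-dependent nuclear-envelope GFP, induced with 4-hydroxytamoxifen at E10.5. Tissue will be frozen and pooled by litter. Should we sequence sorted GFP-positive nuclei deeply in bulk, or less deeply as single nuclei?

GFP is our sorting rule, and trophoblast, like the neurons, may also satisfy it. Bulk sequencing would then dilute endothelial transcripts and present trophoblast genes as vascular ones.

Which layers label must be learned by observation. With Ai14, the same pulse marks MCT1-positive syncytiotrophoblast I and sinusoidal giant cells, probably through trophoblast Cdh5 expression, but spares MCT4-positive layer II. Signal therefore borders maternal blood as well as marking fetal endothelium and about 70% of blood progenitors.

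The nuclear reporter may differ, so first examine confocal sections stained for GFP, MCT1 and MCT4, with Endomucin on adjacent sections. Choose single nuclei, which can be identified after collection. Assign them using several lineage genes other than Cdh5, and remove trophoblast and blood clusters before building the endothelial profile.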